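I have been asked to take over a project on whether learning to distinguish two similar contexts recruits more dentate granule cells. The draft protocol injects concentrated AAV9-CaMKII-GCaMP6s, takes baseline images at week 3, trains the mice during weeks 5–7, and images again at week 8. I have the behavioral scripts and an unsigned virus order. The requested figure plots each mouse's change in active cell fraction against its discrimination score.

My first thought is to subtract baseline from week 8, but what else changes between those dates? Heavy GCaMP6s expression raises granule cell excitability and can cause generalized seizures, usually around weeks 6–8. I could get a convincing rise in recruitment without any learning.

So the order matters more than the analysis. I will ask for GCaMP6f, which seldom causes seizures, and live with missing weaker events. Swapping to jGCaMP8s could make matters worse, and I cannot count on another promoter to protect the mice.

Next I need a dilution pilot lasting all eight weeks, with our implant, to find the lowest dose I can image. The evidence is slim and does not clear GCaMP6f entirely, so pilots and GFP controls will get 24–48 hours of EEG, EMG and video each week.

I also need untrained mice imaged at the same times after injection. My estimate of learning will be the change in trained mice minus the change in untrained mice. I will report animals with seizures and plot them separately.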